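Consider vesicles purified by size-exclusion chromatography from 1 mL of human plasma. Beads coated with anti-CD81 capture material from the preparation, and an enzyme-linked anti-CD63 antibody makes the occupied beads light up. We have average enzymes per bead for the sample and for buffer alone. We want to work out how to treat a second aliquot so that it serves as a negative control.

Signal tracks objects bearing both proteins. If each vesicle yields n pieces, of which a fraction p carry both, net signal scales roughly with np. Mild breakage can increase n while p stays high, which probably explains why 15% Tween-20 can nearly triple readings. A negative control needs np near zero, and hence much finer breakage. Therefore sonicate a cooled, detergent-free aliquot for about 20 minutes. At equal input, (treated − blank)/(untreated − blank) should approach zero. This mechanism is inferred from sparse evidence, so verify the plateau over 0 to 30 minutes.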